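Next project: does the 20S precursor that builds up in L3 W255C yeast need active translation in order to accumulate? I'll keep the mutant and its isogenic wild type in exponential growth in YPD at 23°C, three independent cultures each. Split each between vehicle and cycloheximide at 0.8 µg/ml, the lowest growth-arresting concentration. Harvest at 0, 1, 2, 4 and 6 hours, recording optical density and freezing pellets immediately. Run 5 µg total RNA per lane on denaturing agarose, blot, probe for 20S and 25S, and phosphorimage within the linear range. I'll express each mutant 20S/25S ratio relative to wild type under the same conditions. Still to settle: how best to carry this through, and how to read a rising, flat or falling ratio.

Could cycloheximide change 20S through something other than translation? At this low dose, an unrelated target is unlikely, and effects shared by both strains are largely covered by the treated wild type. Ribosome production will slow as ribosomal proteins run short, but that is itself a consequence of inhibiting translation. It limits how directly I can interpret the dependence, without undermining the comparison.

Keep vehicle cultures exponential by diluting with prewarmed YPD, and confirm from optical density that both strains arrest. Run matched samples on the same blot, checking that wild-type 20S stays above background. Plot each strain's 20S/25S alongside the mutant/wild-type ratio, so a shifting denominator is obvious, and treat the three cultures as replicates.

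With the vehicle ratio steady, a rising ratio under drug means the excess builds despite inhibition. A flat ratio means the excess persists, either because it is independent of translation or because the existing pool is stable. A ratio falling towards one, driven by loss of mutant 20S, means that maintaining the excess requires ongoing translation, directly or indirectly.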